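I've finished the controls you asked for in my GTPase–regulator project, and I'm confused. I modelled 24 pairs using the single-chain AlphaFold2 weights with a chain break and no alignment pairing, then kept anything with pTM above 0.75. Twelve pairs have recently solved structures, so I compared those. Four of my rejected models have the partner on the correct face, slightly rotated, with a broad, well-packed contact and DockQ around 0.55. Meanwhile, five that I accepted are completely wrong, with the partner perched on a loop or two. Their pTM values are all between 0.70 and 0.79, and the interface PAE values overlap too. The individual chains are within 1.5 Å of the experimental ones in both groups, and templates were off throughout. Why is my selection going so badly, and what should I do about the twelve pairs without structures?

Your selection is probably failing because pTM scores the whole complex, so well-predicted chains can mask a wrong interface. Your pTM and PAE values overlap, so moving either threshold won't help. I'd select on interface energy, because wrong models from this protocol often barely touch and score poorly, while roughly correct ones pack well despite middling confidence.

1. Relax all 24 with Rosetta FastRelax so clashes don't dominate, constraining backbone and side chains to their starting coordinates with ramping off. Run InterfaceAnalyzer with REF15 and sort by cross-interface energy. Roughly −16 Rosetta units or lower suggests a correct pose. Interface pLDDT and pDockQ add support, but don't reject a good-energy model for middling confidence alone.

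2. Test this on the solved twelve, checking that they postdate the training cutoff. Energy's advantage may not hold everywhere, and the threshold depends on interface size and relaxation protocol. Compare with buried area from PISA, excluding low-confidence tails. Keep the rule simple, because twelve cases are easy to overfit.

3. If it works, apply it to all twelve unknowns, including those you rejected. Check for conserved contacts at switch I and II, which most GEFs and GAPs engage.

4. Rerun all 24 with AlphaFold-Multimer v3, using paired plus unpaired alignments, five models and about five seeds. Unpaired alignments lose the direct interchain coevolution signal, although GTPase paralogues make pairing imperfect. Rank these by ipTM and agreement across seeds, since energy's advantage may not carry over.

Treat pairs that remain ambiguous as unresolved, since neither poor energy nor low confidence shows that they don't bind. For those, try AlphaFold3 with the appropriate nucleotide state, then test the most important interfaces by mutagenesis.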